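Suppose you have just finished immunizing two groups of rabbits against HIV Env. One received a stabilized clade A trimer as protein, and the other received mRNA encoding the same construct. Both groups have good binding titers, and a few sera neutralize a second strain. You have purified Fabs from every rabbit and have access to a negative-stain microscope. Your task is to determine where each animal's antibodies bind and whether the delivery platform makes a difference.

Map every rabbit on both the vaccine trimer and a related trimer it never received, and combine the results before you compare platforms. You might expect the vaccine trimer to show everything, but it can miss antibodies, particularly at conserved gp41 sites. A second trimer may expose them by losing dominant, strain-specific binders, or by falling apart less readily. Those explanations remain untested.

Start by choosing a stable, native-like candidate that conserves the sites you care about and binds your sera in ELISA. Roughly 85% amino acid similarity is a reasonable starting point, though nobody knows the optimum.

Next, divide each rabbit's Fabs between separate tubes, one per probe. Incubate 15 µg of trimer with 0.5–1 mg of Fab overnight, purify by size exclusion, and image. Give both groups the same probes and conditions, with similar particle counts.

Now score every epitope by rabbit and probe, and record trimer disassembly. Anything seen on either probe belongs in that rabbit's minimum repertoire. You need both, because the heterologous trimer can miss apex and other gp120 responses. Compare protein with mRNA on each probe, then on the union. A difference that vanishes with the second probe may only reflect which antibodies were dominant or easiest to see.

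For the sera that neutralize another strain, map on that strain's trimer too, and test your assignments with mutant pseudoviruses. You may still see only base antibodies.

Finally, check the negatives that matter using competition or epitope-mutant binding assays. Repeat the matched complex to help separate a probe effect from sampling variation, and consider a third probe if the second added sites. Write "not detected with these probes" for whatever remains blank.

The supporting evidence is slim, so assume no particular miss rate. One probe may do if you want only dominant responses, and a second adds little if your sera don't cross-react.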